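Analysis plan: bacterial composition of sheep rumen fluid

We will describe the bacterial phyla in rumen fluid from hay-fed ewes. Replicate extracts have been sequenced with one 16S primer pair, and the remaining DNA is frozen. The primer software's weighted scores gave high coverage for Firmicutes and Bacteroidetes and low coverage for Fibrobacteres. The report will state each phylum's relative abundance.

The low Fibrobacteres score describes database sequences, so we will not treat its read share as a minimum. Any phylum that amplifies better than its neighbours on average gains share.

We will assay all three phyla and total bacteria by qPCR on the frozen extracts, then divide each read share by its qPCR share. Ratios beyond replicate variation will be flagged as excesses above 1 or deficits below it, with important discrepancies checked using a mock community. We will also test whether simple mismatch totals fit the reads better than weighted scores, as limited evidence suggests.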